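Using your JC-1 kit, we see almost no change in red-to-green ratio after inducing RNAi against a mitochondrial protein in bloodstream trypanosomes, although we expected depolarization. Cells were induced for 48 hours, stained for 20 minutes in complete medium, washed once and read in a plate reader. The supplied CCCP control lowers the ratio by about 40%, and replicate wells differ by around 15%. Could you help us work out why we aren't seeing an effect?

The likeliest problem is that the assay can't yet resolve partial depolarization. With CCCP giving only a 40% drop and wells varying by 15%, a moderate effect would disappear. JC-1 can be awkward in bloodstream forms because the mitochondrion is small, serum binds dye, and precipitated dye adds red background.

Prepare fresh dye in warm medium, clear any precipitate, and try 1, 2 and 5 µM for 30 minutes at 37 °C. Use equal cell numbers in black plates and subtract cell-free blanks before calculating ratios. Wash and read promptly in warm buffer containing 5 to 10 mM glucose, because these cells rapidly depolarize without it. Keep 20 to 50 µM CCCP in the control throughout, as its effect can wash out.

The next possibility is insufficient knockdown. Check protein, or at least mRNA, and sample at 24, 48, 72 and 96 hours alongside growth counts.

Finally, the potential may really be maintained, since these cells tolerate substantial ATPase loss.

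The quickest way to distinguish these is to check knockdown and run uninduced, induced and CCCP-treated cells by flow cytometry, using about 25 to 50 nM TMRE for 30 minutes and gating on live cells. A shift there implicates the JC-1 readout. If CCCP works and a confirmed knockdown shows nothing, measure ATP-driven safranin quenching in permeabilized cells, which can reveal reduced pumping capacity.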